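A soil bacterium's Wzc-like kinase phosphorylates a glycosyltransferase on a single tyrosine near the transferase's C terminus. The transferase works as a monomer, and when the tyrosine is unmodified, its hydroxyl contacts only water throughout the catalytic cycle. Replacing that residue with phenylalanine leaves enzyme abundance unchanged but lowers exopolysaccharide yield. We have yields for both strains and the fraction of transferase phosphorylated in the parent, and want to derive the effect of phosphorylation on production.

Let U and P be the yields with unphosphorylated and fully phosphorylated transferase, and f the phosphorylated fraction. Assuming additive contributions, the parent yields W = (1 − f)U + fP.

Next we need the mutant yield, M, to equal U. That can fail when a tyrosine hydroxyl holds subunits together, because phenylalanine then breaks the contact just as phosphate does. This monomer's hydroxyl touches only water, so the usual assumption M = U is reasonable.

Substitution gives P − U = (W − M)/f. Since W exceeds M, phosphorylation at this site stimulates production.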